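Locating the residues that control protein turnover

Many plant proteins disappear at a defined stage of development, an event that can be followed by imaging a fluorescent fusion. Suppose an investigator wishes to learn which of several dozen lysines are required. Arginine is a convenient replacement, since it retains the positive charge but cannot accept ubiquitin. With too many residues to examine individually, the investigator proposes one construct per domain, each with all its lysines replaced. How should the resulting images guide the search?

Persistence of a domain mutant is informative, but normal depletion does not clear the residues it covers. In the female spore mother cells of Arabidopsis, a large block in the folded domain of histone H1.1 masks a substitution that causes persistence by itself. The reason is unsettled, and masking should be assumed possible in other proteins and cell types.

The search therefore proceeds from evidence about individual sites. Rank the lysines using ubiquitination data, even from another tissue, and mutate about six of the best together. Small sets are useful because persistence can survive a few additional changes, as it does with extra tail substitutions in H1.1. Divide a stabilizing set into the suspected site alone and the remaining sites. Express each beside wild type, score several independent lines blind, and sequence unexpected negatives. A persistent single mutant identifies a lysine needed for removal, without proving that ubiquitin attaches there.

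For every domain whose block disappears normally, put its best-supported lysines into the next round, singly or in small sets.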